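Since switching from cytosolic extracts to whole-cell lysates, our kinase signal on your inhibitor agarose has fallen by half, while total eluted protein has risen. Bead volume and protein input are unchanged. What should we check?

My best bet is that whole-cell lysis has released chromatin and debris, which foul the beads and raise the background. With fixed protein input, the extra nuclear and organelle protein also dilutes cytosolic kinases, so some loss may be expected.

Start by blotting the input, flow-through and eluate from both extracts for two or three of your kinases, including ligand-free beads as a control. Less kinase in the input indicates dilution, while more in the flow-through indicates poorer capture. If the blots show equal recovery but MS signal is halved, background is crowding out kinase peptides or skewing normalisation, especially if you inject a fixed peptide mass.

Then work through these causes:

1. DNA and debris are likely if the lysate is viscous, beads clump or histones appear on control beads. Treat with about 250 U/mL Benzonase and 2 mM MgCl2, without EDTA, for 30 to 60 minutes at 4 °C. Clear at 20,000 g for 30 minutes, or 100,000 g if still cloudy, avoiding any lipid layer.
2. Dilution is corrected by matching cell equivalents instead of protein mass. Clean up the lysate first, or background will rise too.
3. Harsher detergent can impair binding, particularly SDS or deoxycholate in RIPA. Test by adding the new buffer's detergents to cytosolic extract. If capture falls, lyse in about 0.8% NP-40 with 150 mM NaCl and dilute to 0.4% or less for binding.
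4. Newly extracted proteins may compete for the ligand. Suspect this if the extra bands are absent from control beads and disappear with free inhibitor. Try twice the beads or half the input and see whether fractional recovery improves. Nuclear BRD2, BRD3 and BRD4 are candidates, since some kinase inhibitors also bind their bromodomains. If all three are strongly enriched, preincubate the lysate with 1 to 10 µM of the BET bromodomain inhibitor (+)-JQ1 and check whether they drop and kinase signal recovers.

For remaining background, preclear with ligand-free agarose and try a 0.5 M NaCl wash, checking that weak binders survive. Keep protease and phosphatase inhibitors fresh, since whole-cell lysis releases more degradative enzymes. If your kinases are all cytosolic, returning to the old extract is the simplest solution.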